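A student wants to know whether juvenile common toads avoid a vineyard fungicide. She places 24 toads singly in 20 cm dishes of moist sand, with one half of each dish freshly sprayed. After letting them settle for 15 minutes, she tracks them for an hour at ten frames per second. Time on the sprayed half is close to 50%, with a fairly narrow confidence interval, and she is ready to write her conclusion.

**1. Does her interval rule out strong avoidance?**

No, because it describes only that hour. Some toads have not yet moved, and their choice of resting place may emerge much later. A product can score about half initially but a quarter or less over a day. She should write, "No avoidance was detected in one hour, which was too short to establish whether the product is avoided."

**2. Should she add toads, frames or hours?**

She needs hours, since extra toads or frames only describe the same window more precisely. She should record for about 24 hours, using infrared light at night. Scoring one position every 15 to 60 minutes barely changes mean occupancy, although borderline effects may lose significance.

**3. How should she analyze the repeat?**

She should exclude a 2.5 cm boundary strip, calculate 100 × treated time / (treated time + clean time) per toad, and compare with 50% by a Wilcoxon signed-rank test. Because the minimum adequate duration is unknown, she should also confirm visits to both sides, plot hourly and cumulative occupancy, and extend recording if the estimate still drifts.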